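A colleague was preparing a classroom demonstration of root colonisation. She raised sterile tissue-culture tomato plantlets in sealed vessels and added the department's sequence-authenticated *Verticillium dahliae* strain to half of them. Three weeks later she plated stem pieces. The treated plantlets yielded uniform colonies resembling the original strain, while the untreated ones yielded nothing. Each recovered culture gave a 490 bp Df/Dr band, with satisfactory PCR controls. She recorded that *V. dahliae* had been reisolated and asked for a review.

The customary approach is to accept matching morphology plus the Df/Dr band, and its weakness is that other fungi can satisfy both. *Gibellulopsis nigrescens* is the main concern, since it has a similar appearance and overlapping hosts and can give an indistinguishable band. When a culture comes from field plants or unsterilised soil, the name must wait until ITS has been sequenced with ITS1/ITS4 and placed in a tree of authenticated references, and *V. longisporum* has been excluded.

That mistake requires some route by which an unidentified fungus could enter the material. Her plantlets were sterile and enclosed, and the only organism added had already been identified by sequence. The lack of growth from untreated stems supports the absence of any resident fungus. Her PCR only had to corroborate recovery of what she put in, which it does.

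The record can stand as written, and further sequencing is not needed. She should attach the strain number and the results from the untreated plantlets, then proceed with the demonstration.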